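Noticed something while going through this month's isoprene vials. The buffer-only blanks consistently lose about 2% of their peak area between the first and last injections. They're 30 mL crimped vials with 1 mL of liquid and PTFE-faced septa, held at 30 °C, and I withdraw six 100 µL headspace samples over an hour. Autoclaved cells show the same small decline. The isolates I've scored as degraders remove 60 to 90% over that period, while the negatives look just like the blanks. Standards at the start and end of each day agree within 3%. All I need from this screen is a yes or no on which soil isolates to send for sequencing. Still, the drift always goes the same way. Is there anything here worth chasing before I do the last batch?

No, go ahead with the last batch. That drift is about what your sampling should remove. Each 100 µL withdrawal takes roughly 0.34% of the 29 mL headspace, and five withdrawals precede the last injection, giving an expected loss of about 1.7%. That's also why it always goes the same way.

Your autoclaved cells and negatives match the blanks, and a 60 to 90% loss is far beyond both that drift and the variation in your standards. Keep the same protocol and controls, and send the degraders for sequencing.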